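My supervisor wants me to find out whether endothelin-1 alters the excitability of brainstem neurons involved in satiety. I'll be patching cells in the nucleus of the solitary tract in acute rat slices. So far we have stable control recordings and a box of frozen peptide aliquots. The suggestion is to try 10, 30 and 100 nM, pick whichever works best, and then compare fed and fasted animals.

All three suggested doses worry me. A slice keeps its contractile vessels, and endothelin-1 can tighten them enough at 1 nM to spoil a recording and extinguish spikes, probably by dragging the tissue. Whichever dose "works best" might just disturb the preparation most. I need to find where the vessels start responding and work beneath that point.

**I'll prepare picomolar baths.** After diluting an aliquot stepwise to 100 nM, I'll add 100 µL to 50 mL for 200 pM. Half that volume gives 100 pM, and a quarter gives 50 pM.

**I'll watch the tissue.** Every dose gets an unexposed slice, with pictures of a large vessel close to the electrode before and during treatment. A shrinking diameter or drifting tissue sends me lower.

**I'll commit to one concentration.** It will be the highest that spares the vessels and lets series resistance remain within 15% of baseline for a full 30 minutes in both feeding groups. Roughly 200 pM is my expectation. That figure is borrowed from a small amount of mouse amygdala work, so my pilot has to confirm it here. I won't chase a bigger response upward.

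**I'll measure excitability.** Steps lasting 500 ms, from 0 to 500 pA, will give firing frequency and threshold current, with vehicle cells following the same clock. Amygdala firing is only partly suppressed at this dose, and brainstem cells could respond differently. Either way, enough current should still make them fire.

**I'll identify the receptor last.** Keeping the peptide dose fixed, I'll start with BQ-788 at 2 nM for ETB and BQ-123 at 1 nM for ETA. Blocker-only recordings are necessary because BQ-788 can increase firing unaided. I can't presume that ETB dominates here.

When we meet, I'll explain why extra controls wouldn't save the original series. Vehicle never challenges the vessels, while blockers prevent constriction, so a purely vascular artifact could pass both tests.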